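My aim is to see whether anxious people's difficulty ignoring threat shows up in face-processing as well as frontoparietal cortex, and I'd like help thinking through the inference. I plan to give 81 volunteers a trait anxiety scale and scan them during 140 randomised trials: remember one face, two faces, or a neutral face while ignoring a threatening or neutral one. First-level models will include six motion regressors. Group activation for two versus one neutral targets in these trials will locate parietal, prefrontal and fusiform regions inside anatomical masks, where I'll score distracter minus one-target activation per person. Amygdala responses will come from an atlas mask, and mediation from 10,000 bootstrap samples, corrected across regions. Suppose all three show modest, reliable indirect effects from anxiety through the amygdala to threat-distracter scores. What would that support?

The region selection does more than locate load-sensitive cortex. Choosing voxels for two versus one targets favours those where noise lowered the one-target estimate, and reusing that baseline inflates distracter scores. This compromises tests of whether mean scores exceed zero. To create mediation, however, the bias would have to track anxiety and amygdala responses across people. Selection from an 81-person group map, without reference to either, should mainly add a small common offset, which leaves regression slopes unchanged.

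Shared measurement variation matters more. Six motion regressors leave some movement, respiratory and vascular effects, which can strengthen the amygdala's apparent relationship with all three regions. Randomised trials and within-person subtraction remove much of what is unrelated to condition, and shared noise alone would not link anxiety to the amygdala. It could still inflate the indirect effects, so the simple anxiety slopes for each cortical score should accompany them, along with the neutral-distracter results.

Finally, a threatening face can increase fusiform activity through attention without being stored. That limits claims about memory, but extra processing of a face that should be ignored is still relevant to the stated aim.

The result would support the reading that anxiety-related processing of threat distracters extends to face-processing as well as frontoparietal cortex, and is statistically associated with amygdala reactivity, provided the simple slopes point the same way. It would not establish that the amygdala drives the cortex, since both are measured together, and threat specificity would require a stronger relationship than for neutral distracters.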